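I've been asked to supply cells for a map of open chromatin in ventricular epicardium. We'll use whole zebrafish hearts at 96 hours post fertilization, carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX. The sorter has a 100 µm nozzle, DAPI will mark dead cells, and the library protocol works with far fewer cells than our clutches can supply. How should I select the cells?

Yield is the obvious worry with hearts this small, but we have cells to spare.

My instinct is to take green and refuse red. That would make the total absence of a signal a condition of entry, before I've looked at what fails it. Such conditions describe the ideal specimen, and any real class that departs from the ideal takes most of the losses. Single-cell genome sequencing has this trouble: insist that every read from a chromosome show a deletion, and many true deletions vanish because a few reads align wrongly.

My equivalent of the stray read is a little mCherry. I couldn't have guessed where it occurs, but in these fish at this age, some ventricular epicardial cells are weakly red, for unknown reasons. A red-negative gate would deplete the very cells I'm meant to supply, and the map would probably give too much weight to the outflow tract. General epicardial markers would still look fine.

So I'll image intact, stage-matched hearts first, using single confocal sections to distinguish dim epicardium from the muscle beneath, and count double-positive cells by region. I'll set gates with nonfluorescent and single-color hearts, and keep the weakly red, EGFP-positive live singlets once imaging confirms that population as epicardial. Real doublets remain possible, so I'll check an aliquot for low sarcomeric transcripts relative to cardiomyocytes. Since the wider gate still admits outflow tract cells, I'll cut that region off before dissociation.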